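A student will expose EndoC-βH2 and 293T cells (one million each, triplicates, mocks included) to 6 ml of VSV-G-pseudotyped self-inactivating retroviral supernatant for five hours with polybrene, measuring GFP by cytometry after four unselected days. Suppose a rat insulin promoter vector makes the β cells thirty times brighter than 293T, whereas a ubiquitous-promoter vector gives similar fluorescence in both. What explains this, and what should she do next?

Let's write brightness as roughly vector copies per cell, times promoter output, times how well that cell accumulates GFP. We want the middle term, so we ask whether the others cancel.

Could the β cells simply carry more copies? The lines differ in uptake and division rate, but both vectors use the same envelope and integration machinery, so a thirtyfold delivery advantage should also appear with the ubiquitous promoter. It doesn't. The two preparations may differ in titre, but each goes onto both lines, so that largely cancels too. If anything, a retroviral vector that needs mitosis should favour the rapidly dividing 293T cells over the slow β cells.

What might not cancel is the ubiquitous promoter itself, which needn't be equally strong in both lines. To erase our result, though, it would have to be about thirty times weaker per copy in β cells while they happened to carry thirty times more copies. A difference of a few-fold is believable, and would change our estimate without changing its direction.

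We might also wonder about GFP protein carried in with the supernatant, which slowly dividing cells dilute less. After four days that should be small beside new expression, especially for an insulin promoter vector that makes little GFP in its producer cells. Slower dilution of newly made GFP applies to both vectors.

So the explanation is that the rat insulin promoter is preferentially active in the human β cells, which supply factors such as PDX1, MAFA and NEUROD1. She can report roughly thirtyfold selectivity over 293T relative to the ubiquitous control, giving mock-corrected intensity and percentage positive. She should then go ahead with the vector for β-cell expression of her intended transgene, adding other non-β lines, ideally pancreatic ones, if she wants to claim broader specificity.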